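How much of a signal belongs to the thing it's named after? I've been reading about attaching dye to virus-like particles. Membrane vesicles that purify alongside them can take nearly all the label, so the tube glows brightly while most of the intended particles carry little.

Then there's glycolytic capacity, estimated from how fast drug-treated cells acidify their medium. Even cells given no sugar register some, probably because acidification is overestimated or has an unidentified source. Both readings run high because they include contributions nobody meant to count.

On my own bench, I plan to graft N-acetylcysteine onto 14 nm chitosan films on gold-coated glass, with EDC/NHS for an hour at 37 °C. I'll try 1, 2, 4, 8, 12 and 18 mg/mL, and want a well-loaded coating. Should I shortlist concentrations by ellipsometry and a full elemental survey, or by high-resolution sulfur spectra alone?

The gold is my equivalent of the vesicles, collecting reagent intended for something else, and its sulfur would be booked as grafting much as the sugar-free reading is booked as glycolysis. But my extra signal comes with damage, since surplus thiol appears to evict chitosan from the metal. A leap in sulfur could steer me to a half-stripped slide, for which no subtraction gives a trustworthy loading.

Resolving the sulfur peaks sounds sufficient, yet in this system the film thins and gold shows through before gold-bound sulfur becomes visible. So I'll shortlist by thickness and survey. With every mixture checked at pH 6.5, I'll eliminate films that fall below the buffer-only thickness as Au 4f rises. Only afterwards will I fit the sulfur, eliminate anything with 162 eV thiolate, and pick the lowest concentration where the 164 eV component plateaus.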